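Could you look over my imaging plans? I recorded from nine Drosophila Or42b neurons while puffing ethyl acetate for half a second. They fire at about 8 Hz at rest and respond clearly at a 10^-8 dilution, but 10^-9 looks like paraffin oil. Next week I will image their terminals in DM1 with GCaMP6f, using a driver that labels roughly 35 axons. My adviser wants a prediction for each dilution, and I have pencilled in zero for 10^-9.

I would change that entry to "small, probably detectable." Your nine neurons only put an upper bound on the response. Every DM1 trial will combine about 35, so six flies would sample over 200.

Check which rate increases your confidence interval and dose-response curve allow. Say 1.5 Hz is plausible. Poisson noise at your baseline is √(8/0.5) = 4 Hz, making d′ about 0.4 for a single neuron. Multiply by √35 and you get roughly 2.2. Shared fluctuations and microscope noise will take some of that away, but they need not take it all.

Draw one region around all the labeled DM1 terminals. Interleave oil with dilutions from 10^-10 to 10^-7, and average repeated puffs within each fly. Believe the response if ΔF/F beats oil and climbs with dose, especially if projection neurons respond too. Run the full range, because the evidence for this advantage is too limited to say how far your threshold will move.

Should you later add a drug or an adapting odor, repeat the spike curves as well. Either can make terminal calcium and firing disagree.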